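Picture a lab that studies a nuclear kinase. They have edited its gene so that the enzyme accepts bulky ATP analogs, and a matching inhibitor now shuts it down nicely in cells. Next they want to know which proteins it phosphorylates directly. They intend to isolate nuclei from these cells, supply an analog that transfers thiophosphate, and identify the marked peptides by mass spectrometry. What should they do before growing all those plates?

They should test labeling, because an enzyme that is easy to inhibit may still mark too little protein to map. Blot alkylated samples for thiophosphate ester, with wild-type nuclei alongside. Unless the specific signal is strong and known substrates turn up, express additional, tagged analog-sensitive kinase in the edited cells. Confirm that its level rises, then pull it down to show that it binds its partner. This can recover several times as many sites, including known targets otherwise missed. The evidence is narrow, so repeat the blot to see your own gain.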